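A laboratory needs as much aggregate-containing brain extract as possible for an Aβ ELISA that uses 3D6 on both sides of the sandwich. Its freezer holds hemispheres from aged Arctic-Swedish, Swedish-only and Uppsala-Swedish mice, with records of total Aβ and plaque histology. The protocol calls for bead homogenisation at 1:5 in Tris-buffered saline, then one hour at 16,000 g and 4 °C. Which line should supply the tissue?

The usual approach picks the line with the most total Aβ or the best reputation for protofibrils. Its flaw is that the assay sees only what stays in the supernatant, which may be a tiny share of the total.

Divide the aggregates into three pools. Dense cores mostly sediment at 16,000 g. Large, loose material, probably including diffuse plaque broken up by the beads, stays suspended at 16,000 g but sediments at 100,000 g. Call its concentration L. Smaller aggregates, at concentration S, survive both spins. The two supernatant readings are then approximately:

C16 = S + L

C100 = S

Subtracting gives L = C16 − C100, so the sedimentable share is 1 − C100/C16.

Dense cores appear in neither reading, although they can dominate total Aβ. A rapidly aggregating peptide that deposits loosely can lower S while greatly raising L. Its line can therefore come first at 16,000 g and last at 100,000 g. The procedure follows from this.

1. Fix the buffer, homogenisation, spin and antibodies. Antibodies differ in which deposits they recognise, so reassess if they change.
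2. Favour the diffusely depositing Uppsala-Swedish brain for this protocol. Favour the two dense-plaque lines if you need aggregates soluble at 100,000 g.
3. Pilot each line. Split its supernatant, spin one part at 100,000 g, assay both in dilution series and calculate the share.
4. Rank the lines by supernatant volume multiplied by the dilution factor that reaches your target signal.
5. If the share is high, handle the extract as a suspension. Keep homogenisation constant, avoid further clarification and mix while dispensing. Compare first and last aliquots, and check signal after freezing.

Evidence for the reversal is narrow, and release from plaques is a likely explanation rather than a proven one. Let the pilot decide, especially at other ages or with gentler homogenisation.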